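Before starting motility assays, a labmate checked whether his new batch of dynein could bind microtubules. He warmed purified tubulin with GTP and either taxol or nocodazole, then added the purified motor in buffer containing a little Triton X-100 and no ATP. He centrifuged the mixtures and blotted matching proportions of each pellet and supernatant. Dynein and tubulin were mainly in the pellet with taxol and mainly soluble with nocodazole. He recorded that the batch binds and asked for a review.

The usual approach attributes any drug-induced change in insoluble protein to microtubules, and its flaw is that other retained structures can respond too. In cells treated with nocodazole and extracted on the dish, dynein and its partners can rise while tubulin falls, apparently because they collect on the nuclear envelope.

These tubes, however, contain purified proteins. There are no nuclei to recruit the motor, so his comparison is appropriate and his conclusion stands.

To finish the record, he should measure unsaturated bands and calculate pellet/(pellet + supernatant) for dynein in each tube. Subtracting the nocodazole value from the taxol value estimates the fraction that sediments because of microtubules. The nocodazole tube accounts for aggregated motor and motor stuck to the tube, while the tubulin bands confirm that the amount of polymer differed as intended. Repeating the assay will show how reproducible that fraction is.

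He needs no cell imaging or additional correction. He can proceed to the motility assays, which will establish whether this batch also moves along the microtubules it binds.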